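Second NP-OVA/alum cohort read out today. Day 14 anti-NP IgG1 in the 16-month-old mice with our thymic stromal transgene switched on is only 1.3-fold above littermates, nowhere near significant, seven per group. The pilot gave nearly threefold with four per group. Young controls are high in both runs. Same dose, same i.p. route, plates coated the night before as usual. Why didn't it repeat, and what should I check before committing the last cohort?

Most likely the pilot overestimated the effect. Aged mice vary widely, and with four per group, one or two animals can produce a threefold difference. High young controls argue against failed immunization.

Plot individual log titers with confidence intervals, since both runs may fit a modest benefit. Rerun all sera together as full dilution series against one pooled standard, using one NP-BSA lot, because saturation or a different conjugation ratio can hide differences.

Then check that the transgene worked equally well, comparing expression, thymus weight and naive CD4 counts, along with sex and induction time. Inducible epithelial Myc is often expressed without regrowth. Your transgene may differ, but if only some thymi grew, classify the last cohort by ultrasound before immunizing and analyze by thymus size as well as genotype.

Hold the last cohort until blood shows increased naive T cells, and calculate power from the pooled variance. If it cannot detect about 1.5-fold, add animals or make thymic output the primary endpoint.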